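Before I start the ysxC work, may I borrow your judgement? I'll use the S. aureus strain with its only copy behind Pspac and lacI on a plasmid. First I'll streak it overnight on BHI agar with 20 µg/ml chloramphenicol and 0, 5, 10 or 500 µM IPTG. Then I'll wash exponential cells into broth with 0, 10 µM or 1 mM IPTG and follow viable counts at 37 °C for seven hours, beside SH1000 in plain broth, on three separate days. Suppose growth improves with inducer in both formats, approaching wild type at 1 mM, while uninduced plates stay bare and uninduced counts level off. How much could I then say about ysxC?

I'll start with whether IPTG could drive growth by itself. At 1 mM it amounts to about 0.24 g/l, against tens of grams of nutrients per litre, and it is essentially unmetabolised. It adds about one milliosmole per litre to several hundred. Neither could turn a bare plate into colonies, and it won't run out in seven hours.

Next I'll consider carryover. Two washes at roughly a hundredfold each would reduce even 1 mM to about 0.1 µM, far below the lowest dose. Existing YsxC lasts longer, since a tenfold to thirtyfold dilution takes three to five doublings, roughly two to three hours. I'd therefore expect early growth before the plateau, comfortably within seven hours.

I also wonder whether Pspac controls a downstream gene. That would matter only if the gene were cotranscribed and itself needed for growth, whereas YsxC, a conserved ribosome assembly GTPase, already explains the phenotype well. Complementation would settle the attribution formally.

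I'd conclude that ysxC is required for S. aureus growth under these conditions, with growth depending on its expression level. Level counts indicate that depletion arrests growth without net killing over seven hours, though they don't establish the mechanism or the outcome of longer depletion.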